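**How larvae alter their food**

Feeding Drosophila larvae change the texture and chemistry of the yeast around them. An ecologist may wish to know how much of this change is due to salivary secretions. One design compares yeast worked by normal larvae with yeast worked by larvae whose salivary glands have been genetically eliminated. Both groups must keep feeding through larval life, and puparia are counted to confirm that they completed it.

Survival after genetic ablation depends on every tissue in which the driver acts, whatever its catalogue description says. The nominal gland drivers AB1, C147, T155 and 34B leave no larvae alive when combined with UAS-hid. Killing of other, essential cells is the inferred cause. Food from such cultures would reveal only the absence of feeding animals.

The appropriate tool is a heat-shock driver used without heat. GawB-derived hsp70-Gal4 is constitutively expressed in the salivary glands of all three instars, possibly through an enhancer hidden in the vector. After its pattern has been checked with nuclear GFP, it is crossed to flies bearing UAS-hid and UAS-nuclear-GFP. Successful ablation gives living larvae with no detectable glands, whereas controls without hid have bright ones.

Cultures are held at 25°C and must remain below 30°C to avoid general induction. Both groups receive fresh paste of approximately equal parts dry yeast and water, kept equally moist, as soft food supports glandless larvae to pupariation.

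Exactly when the glands disappear is unknown, so larvae should be inspected at each stage from which food is sampled.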